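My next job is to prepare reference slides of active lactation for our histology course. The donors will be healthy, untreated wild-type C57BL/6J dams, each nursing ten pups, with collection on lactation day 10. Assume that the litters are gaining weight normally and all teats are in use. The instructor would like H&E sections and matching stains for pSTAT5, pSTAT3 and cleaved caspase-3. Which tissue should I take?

Most people would reach for inguinal #4, which is large and easy to dissect. Before doing the same, I recall where that choice misleads. In fostering dams with whole-body STING loss, #4 markers look normal at mid-lactation while thoracic #3 has involuted. Underweight pups would therefore prompt me to examine both.

My donors are healthy wild types with thriving litters and every teat in use. Neither position is involuting in such mice on day 10, so there is no hidden regression for #4 to miss. It will represent active lactation correctly.

I will leave the pups with their mothers until collection, remove #4, and fix it overnight in chilled 4% paraformaldehyde. Some sections will get H&E. The rest will have 5 minutes of pressure-cooker retrieval in 10 mM sodium citrate, pH 6.0, before immunostaining. I expect abundant alveoli and strong pSTAT5, with little pSTAT3 or cleaved caspase-3. I will make the teaching set from #4 alone.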